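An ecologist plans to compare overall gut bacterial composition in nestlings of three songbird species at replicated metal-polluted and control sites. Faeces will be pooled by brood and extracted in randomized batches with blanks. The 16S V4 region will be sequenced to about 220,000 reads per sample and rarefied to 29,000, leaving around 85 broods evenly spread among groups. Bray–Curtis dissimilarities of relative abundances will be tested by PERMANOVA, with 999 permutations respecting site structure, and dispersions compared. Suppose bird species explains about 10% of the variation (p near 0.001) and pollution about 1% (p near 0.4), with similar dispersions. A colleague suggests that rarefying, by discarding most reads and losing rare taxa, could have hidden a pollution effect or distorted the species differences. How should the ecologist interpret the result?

Let's put numbers on what rarefying removes. We discard about 87% of the reads, but at random, so expected proportions stay the same. At 29,000 reads, a taxon at 1% gives us about 290 reads, one at 0.1% gives 29, and even one at 0.01% is detected about 95% of the time. The taxa we routinely lose are rarer still.

Now we ask how much Bray–Curtis cares. It sums absolute differences in relative abundance, so those very rare taxa carry little weight. Subsampling might add roughly a few hundredths to a dissimilarity, whereas faecal communities from different broods commonly differ by 0.5 or more. To hide a substantial pollution effect, that noise would have to rival the variation among broods, and it is far too small. Nor would equal-depth random sampling create a species pattern. Dropping shallow samples could matter if it depleted one group, but our retained broods are evenly spread.

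Next we compare the effects with chance. With 85 broods, a two-level factor explains about 1/84, or 1.2%, even with random labels, and a three-level factor about 2.4%. Pollution sits at that background, while species is well above it. Similar dispersions support a shift in typical composition, and randomized extraction makes a batch explanation unlikely. We should remember that pollution is replicated by site, so a subtle effect could go undetected, but keeping more reads would not supply more sites.

We can therefore take the result as it stands: bird species differ modestly but clearly in overall gut bacterial composition, and there is no detectable overall association with metal pollution at these sites. That leaves open small effects or changes in particular rare taxa, which are separate questions. Repeating the analysis on unrarefied proportions would be an easy way to answer the colleague, and should give almost the same numbers.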